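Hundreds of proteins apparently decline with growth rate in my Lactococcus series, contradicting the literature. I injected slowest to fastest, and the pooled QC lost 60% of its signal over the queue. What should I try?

The declines are most likely instrument drift. Your fastest cultures ran when sensitivity was lowest, so growth rate and injection order are confounded. Plot each protein's QC trend against its apparent growth slope. Strong agreement points to drift, and reinjecting the slowest and fastest samples alternately should settle it.

Before rerunning, inject a fresh standard digest to locate the fault.

1. If the standard is weak but its chromatography is normal, suspect a fouled emitter or dirty ion optics. Replace the emitter, clean the inlet and recalibrate. Check for polymer peaks, especially if your medium contained Tween, and clean up the samples again if present.
2. If peaks are broad, retention has shifted or pressure has risen, replace the trap or column.
3. If the standard is fine but the old QC remains weak, suspect adsorption or degradation in the autosampler. Use fresh aliquots in low-binding vials, loading a day's worth at a time.

Then rerun in randomized blocks, each containing one replicate of every growth rate. Condition the column with several QC injections, repeat the QC every five or six samples, and pause if it falls more than about 20%.

If no material remains, fit a drift correction per peptide from the QCs, median normalize and keep only peptides detected throughout. Avoid low-value imputation, which turns late dropouts into declines, and confirm key findings with fresh cultures.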